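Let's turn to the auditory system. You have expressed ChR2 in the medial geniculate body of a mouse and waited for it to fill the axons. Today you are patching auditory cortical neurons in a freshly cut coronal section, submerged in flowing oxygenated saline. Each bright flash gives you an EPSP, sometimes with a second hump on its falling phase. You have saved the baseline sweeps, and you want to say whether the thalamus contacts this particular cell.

Before choosing drugs, ask where the tissue is. If you were recording in a living mouse, with about 20 mW falling on the cortex, the familiar recipe would need rethinking. There, direct EPSPs persist in tetrodotoxin, or TTX, applied by itself to the surface at 1 mM, so adding 4-aminopyridine would expose the animal to a convulsant needlessly.

But your cell is in a section in a bath. The drug reaches it readily, and TTX normally silences even the direct response. So you do the standard experiment. Wash in 1 µM TTX, check that a current step produces no action potentials, and watch the EPSP go. Keep the TTX flowing and add 100 µM 4-aminopyridine. With potassium channels blocked, light can depolarize the opsin-bearing terminals enough to release transmitter, although neighboring neurons remain unable to fire and relay anything.

If the EPSP returns, call the input monosynaptic. If it stays away, report no detectable direct input. Make that judgment only after both drugs are in.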